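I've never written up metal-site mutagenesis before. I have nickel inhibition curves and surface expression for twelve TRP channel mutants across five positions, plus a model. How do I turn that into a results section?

Organise it around your claim about which positions form the site, and make the figures first. I'd use one for the candidate positions, one for inhibition curves and surface expression, and one mapping the results onto the model. Add a table covering wild type and all twelve mutants, with IC50 and confidence interval, Hill slope, maximal inhibition, surface expression and n.

Then write four short subsections. Describe wild-type inhibition and why you chose the five positions. Establish which mutants reach the surface and function. Present the nickel effects by position, strongest first, comparing substitutions and including those that changed nothing. Finish with whether the important positions cluster in the model.

Open each paragraph with its finding, then give the evidence, for example: "Replacing His X with alanine weakened nickel inhibition, raising the IC50 from A to B without reducing surface expression." Run statistics on log IC50 values, correcting for multiple comparisons with wild type. Where inhibition never reaches half, report a lower limit, and list nonfunctional mutants as not determined.

Say that residues "contribute to nickel sensitivity", since mutations can also act through gating. Where alanine changes nothing, call the predicted contact doubtful even if lysine or cysteine gives a modest shift, since lysine can act at a distance and cysteine can create a new contact. Some sites tolerate losing a ligand, so check any metal-bound structures and consider other candidates. Save the argument for direct coordination for the discussion.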